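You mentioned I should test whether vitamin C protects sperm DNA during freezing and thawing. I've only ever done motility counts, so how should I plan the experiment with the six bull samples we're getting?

Split each ejaculate across all treatments, freeze with and without vitamin C, and compare DNA fragmentation after thawing. Each bull then serves as his own control. I'm assuming these are fresh samples from six bulls, so check that they won't arrive already frozen.

- On arrival, record concentration and motility, ideally at least 70%, and keep an aliquot for baseline DNA damage.
- Divide into your usual extender, such as Tris with 20% egg yolk and 6 to 7% glycerol, containing 0, 1, 2.5 or 5 mM sodium ascorbate. Make it fresh, protect it from light and check the pH. The range matters because ascorbate can also act as a pro-oxidant.
- Dilute to about 80 million sperm per mL, cool to 4 °C over roughly two hours and equilibrate for another two to four. Fill at least five straws per condition, hold them 4 cm above liquid nitrogen for ten minutes, then plunge.
- After at least a day, thaw two or three straws per condition at 37 °C for 30 seconds. Measure motility and DNA damage immediately and after three hours at 37 °C, when hidden differences often emerge.

For a first DNA assay, I'd use a chromatin dispersion kit made for bull sperm, since it needs only a microscope. Score 300 sperm per sample on coded slides and follow that kit's halo guide, as interpretation differs from the human version. If you have access to a flow cytometer and help, the sperm chromatin structure assay is faster and more precise. Comets are sensitive, but need extra optimisation to unpack sperm chromatin.

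Practise on spare commercial straws first, including a damaged positive control prepared as the kit recommends. For analysis, average the straws and compare doses with bull as a blocking factor, so your n is six. Good bulls often show only a few percent fragmentation, so check that freezing actually increased damage before concluding that vitamin C doesn't protect.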